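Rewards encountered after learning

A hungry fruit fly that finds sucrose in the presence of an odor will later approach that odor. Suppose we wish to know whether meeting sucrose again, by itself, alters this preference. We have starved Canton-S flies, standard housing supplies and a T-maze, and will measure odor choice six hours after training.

Most beginners would rerun the sugar step in the maze tubes. In Canton-S, this leaves approach intact, whereas sucrose in a housing-type agar vial reduces or even abolishes it. What makes the vial effective remains unsettled.

Three hours after training, place the flies for five minutes in vials of 1% agar lined with dried sucrose paper, giving controls plain paper. Exclude odors, since an unfamiliar one blocks the loss. Return both groups to sugar-free agar until testing. Use vials for this step unless another chamber has worked in a direct comparison with them.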